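Measuring RNA alongside protein is meant to reveal how bacteria regulate a response. Soon after inoculation, however, untreated cells may still hold proteins made in their overnight culture. That inheritance is a possible reason why a treatment can raise a message with no apparent rise in its protein.

Mouse behaviour offers an unrelated example. C57BL/6J mice learn to fear a tone more readily after watching others receive shocks with it. Housing the watchers alone from the day before weakens their learning, for unknown reasons. In both assays, routine upkeep beforehand shows through a standardised test.

Keep this in mind when booking our mapping rig.

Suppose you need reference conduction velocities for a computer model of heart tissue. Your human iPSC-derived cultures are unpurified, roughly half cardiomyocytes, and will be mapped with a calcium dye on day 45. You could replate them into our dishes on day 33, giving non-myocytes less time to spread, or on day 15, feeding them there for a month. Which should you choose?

Both routes bring us cells of the same age with different pasts. The original well corresponds to the overnight flask or home cage, and the map to the protein measurement or fear test. Those cases cannot tell you which route is better. It is a particular, unexplained property of these cultures that after about day 20 they rebuild connected sheets poorly. The later transfer risks giving your model falsely low velocities. And although further growth dilutes inherited bacterial protein, ten days of rest does not repair these sheets.

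We recommend day 15, because age at dissociation matters separately from age at recording. Days 12–18 are suitable once beating is coordinated. Use about 5 minutes of TrypLE at 37°C, and seed on Matrigel in RPMI/B27 with 10 µM Y-27632. Finish all ageing in our dishes, and book your session at least 10 days after seeding.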